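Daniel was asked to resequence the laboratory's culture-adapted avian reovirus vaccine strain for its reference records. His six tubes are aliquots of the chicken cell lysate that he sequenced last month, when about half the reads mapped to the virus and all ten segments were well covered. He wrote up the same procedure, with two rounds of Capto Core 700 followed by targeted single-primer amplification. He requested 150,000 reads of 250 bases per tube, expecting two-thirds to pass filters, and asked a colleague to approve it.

Approve the request and let Daniel proceed as written. Resin and amplification become inadequate when they are applied to field isolates, where leftover chicken RNA commonly holds viral reads to a few percent. An adapted strain is a poor guide to those samples, and they call for host rRNA depletion ahead of reverse transcription. Here, however, every tube holds the adapted strain itself, from a lysate whose viral share has already been measured with this very procedure. He is not extrapolating to different material, so an extra step would buy him little.

The usual calculation supports his numbers. A mean depth of 200× requires 200 × 23,500 / (250 × 2/3 × 0.5), or about 56,000 raw reads per tube. His 150,000 allows comfortably for uneven pooling and some variation between preparations.

Once the data arrive, he should filter out chicken reads, assemble the remainder and confirm that the ten segments add up to roughly 23.5 kb. As with any run, he should look at the depth of each segment before filing the sequences.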